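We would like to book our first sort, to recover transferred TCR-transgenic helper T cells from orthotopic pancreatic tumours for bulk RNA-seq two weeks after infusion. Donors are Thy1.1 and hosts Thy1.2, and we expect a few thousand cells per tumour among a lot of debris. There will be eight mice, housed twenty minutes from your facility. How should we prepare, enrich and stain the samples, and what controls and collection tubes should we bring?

Enrich lightly and sort straight into lysis buffer. Book about four hours, ideally after a one-tumour pilot.

1. Mince and digest for 30 minutes at 37°C in collagenase IV (1 mg/ml), DNase and soybean trypsin inhibitor. Keep everything cold afterwards.
2. Filter and enrich with CD45 beads to reduce debris.
3. Fc-block, then stain for viability, CD45, CD4, Thy1.1 (PE), Thy1.2 and a CD11b/CD19/CD8 dump. Sort all live, dump-negative Thy1.1+ singlets. Avoid CD4 beads or gates, since the more cytotoxic donors may lack CD4. Check for CD4-negative, TCRβ+ donors in your pilot.
4. Bring unstained cells, single stains, donor-spiked host splenocytes and, ideally, an untransferred tumour for gating.
5. Transport on ice in PBS with 2% serum and EDTA, refiltering on arrival.
6. Bring one low-bind 1.5 ml tube per mouse, plus spares, containing 350 µl RLT Plus with mercaptoethanol, and dry ice for freezing.

Keep mice separate and plan for low-input libraries.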